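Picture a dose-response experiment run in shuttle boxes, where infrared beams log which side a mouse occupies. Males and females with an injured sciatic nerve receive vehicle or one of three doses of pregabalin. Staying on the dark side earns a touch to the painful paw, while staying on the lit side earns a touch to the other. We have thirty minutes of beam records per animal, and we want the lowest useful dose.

Start at dose zero, one sex at a time. Subtract percent time in light during the first five minutes from that during the last five. Do these controls, while preferring darkness overall, climb? Look at individuals and the mean's confidence interval.

Males can climb while females stay flat, with session totals hiding the difference. No dose can reduce avoidance that never developed, so pooling would flatten your curve. Fit it only where controls pass, and call a failing sex inconclusive. Evidence of such failures is limited, so check rather than assume.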